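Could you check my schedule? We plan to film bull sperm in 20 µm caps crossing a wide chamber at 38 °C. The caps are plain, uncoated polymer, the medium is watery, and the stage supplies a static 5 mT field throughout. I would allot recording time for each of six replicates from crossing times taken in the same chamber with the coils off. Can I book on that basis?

The thing to ask is whether the cell is held differently during calibration and use, since a flagellum adjusts to mechanical restraint. With iron-coated caps, a field resists turning of the head, and sperm swim about 1.6 times faster, probably through a changed waveform.

That requires something for the field to grip. Your caps have no magnetic layer, so 5 mT exerts no meaningful torque on them. Their drag and their fit around the head do affect speed, but both are already included in your crossing times. Book all six replicates from the coils-off figures, with your normal allowance for variation between cells.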